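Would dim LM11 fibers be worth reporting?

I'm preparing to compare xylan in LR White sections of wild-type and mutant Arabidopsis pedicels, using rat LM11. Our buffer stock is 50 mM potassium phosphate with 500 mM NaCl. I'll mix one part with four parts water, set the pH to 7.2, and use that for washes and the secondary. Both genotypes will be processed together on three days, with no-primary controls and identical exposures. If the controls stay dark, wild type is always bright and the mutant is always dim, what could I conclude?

You could conclude that the mutant has fewer binding sites accessible to LM11, and that would be worth reporting.

There is a circumstance in which I would hesitate. The rat LM and JIM wall antibodies bind less consistently on Arabidopsis LR White sections washed in 500 mM NaCl, a concentration common in protocols for mouse CCRC antibodies. Unreliable labeling can then pass for a wall phenotype.

In your protocol, however, 500 mM is only the concentration in the stock bottle. After fivefold dilution, your sections see 10 mM potassium phosphate and 100 mM NaCl, which is a workable buffer for LM11. You have no high-salt wash to investigate, and bright wild type beside the mutant would show that the labeling worked on each day.

Choose your wording with care, because fewer accessible sites could mean that the sites are scarce, that they are masked or that the walls are thinner. Run the experiment as planned, and if that pattern appears, report reduced accessible LM11 binding sites in the mutant.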